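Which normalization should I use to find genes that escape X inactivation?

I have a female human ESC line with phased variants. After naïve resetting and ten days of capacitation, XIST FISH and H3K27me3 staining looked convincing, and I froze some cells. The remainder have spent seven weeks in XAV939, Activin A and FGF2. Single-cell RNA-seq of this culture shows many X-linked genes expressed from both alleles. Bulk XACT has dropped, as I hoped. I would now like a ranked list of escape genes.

Best answer: Before ranking anything, establish that these cells still have an intact inactive X. Genes reactivated by erosion also appear biallelic, and normalization cannot separate them from true escapees. Your medium, XAF, does not protect inactivation despite continuing Wnt inhibition, and seven weeks can be enough to lose XIST entirely. Bulk XACT can decline while that happens.

1. Measure XIST against your frozen material.
2. Examine both populations for XIST, H3K27me3 and XACT in the same nuclei. Call erosion when the first two are missing and XACT is biallelic. XACT by itself is insufficient because it can linger after fresh inactivation.
3. If the culture has eroded, thaw the early stock into E8, where XIST lasts longer.
4. Follow XIST every few passages, and repeat the imaging near week three and at collection.
5. Sequence as early as cell numbers allow. Determine the silent haplotype in each cell without assuming random inactivation, then rank genes by their expression from it.

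Support for E8 comes from a single line, and it only delays erosion, so keep those checks in the repeat.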